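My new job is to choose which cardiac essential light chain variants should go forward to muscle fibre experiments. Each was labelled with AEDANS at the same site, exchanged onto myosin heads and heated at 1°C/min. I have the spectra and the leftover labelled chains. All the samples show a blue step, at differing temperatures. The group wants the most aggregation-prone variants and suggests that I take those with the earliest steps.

My shortlist depends on what that step reports. Ranking it as aggregation assumes that bluer means buried, yet AEDANS can be several nanometres bluer on a free light chain than on a bound one. I might really be selecting chains that come off early as the regulatory domain melts.

So I will start with unheated spectra of every variant, free and bound. The evidence for the direction is slim, and a mutation could alter it. Wherever the pair matches, release alone cannot be the cause.

Then I will excite at 365 nm, normalize I450/I535 and fit sigmoids for the midpoints. Heating each chain alone will show whether its step needs the complex. I will also repeat the melts with an equal mass of αB-crystallin, since a step caused by aggregation should move when aggregation is delayed.

If the free chains are bluer, show no step alone, and the chaperone leaves the midpoints unchanged, I will label this ranking as probable release. The aggregation shortlist will then have to come from light scattering.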